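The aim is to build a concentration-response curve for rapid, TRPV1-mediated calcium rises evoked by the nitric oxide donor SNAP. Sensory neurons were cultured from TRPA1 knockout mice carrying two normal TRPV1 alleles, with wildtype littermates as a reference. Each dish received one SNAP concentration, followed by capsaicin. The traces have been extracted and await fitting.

Discarding these curves as knockout artifacts would be a hasty mistake. The recognized concern is that deleting TRPV1 can suppress slow SNAP responses carried by TRPA1. Here TRPV1 is intact, and its fast responses largely survive the loss of TRPA1.

We will therefore fit the curves normally, using the fraction of cells responding within about a minute and their peak amplitudes, with animals as replicates. Reports are not uniform across labs, so we will confirm that fast responses resemble those in the littermate dishes.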